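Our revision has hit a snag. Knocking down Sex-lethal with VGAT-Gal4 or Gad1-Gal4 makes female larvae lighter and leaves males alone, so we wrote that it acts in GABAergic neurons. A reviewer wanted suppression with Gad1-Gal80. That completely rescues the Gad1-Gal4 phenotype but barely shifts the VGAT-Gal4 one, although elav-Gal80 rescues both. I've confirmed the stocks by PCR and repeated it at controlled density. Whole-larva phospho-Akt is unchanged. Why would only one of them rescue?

My best bet is that VGAT-Gal4 acts through the insulin-producing cells (IPCs), which Gad1-Gal80 probably misses. In larvae, the common VGAT-Gal4 labels IPCs whereas Gad1-Gal4 doesn't, and Sex-lethal promotes female growth in both IPCs and Gad1-Gal4 neurons. elav-Gal80 covers both populations. Normal phospho-Akt doesn't exclude IPCs, which seem able to affect size independently of insulin.

Alternatively, VGAT-Gal4 may be stronger or start earlier, so that there is too little Gal80 when it matters.

I'd image VGAT-Gal4 driving nuclear GFP with and without Gad1-Gal80, in first to third instars, and co-stain for Ilp2 and GABA. Include Gad1-Gal4 with Gal80 as your suppression control, using identical settings. Distinct bright clusters indicate a coverage gap, widespread dim signal suggests insufficient Gal80, and signal only in young larvae points to timing.

To test the IPC explanation, knock down with Ilp2-Gal4, and separately add Ilp2-LexA and LexAop-Gal80 to your VGAT knockdown, with matched controls. Full rescue implicates IPCs, partial rescue suggests several sites, and none points elsewhere. Stain for restored Sex-lethal in IPCs, since incomplete protection can mimic a second site.

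For insufficient Gal80, add a second copy. For GABA-positive escapers or a timing gap, try a VGAT-based Gal80, or VGAT-LexA driving LexAop-Gal80. For other GABA-negative escapers, try an independent VGAT knock-in driver. Check these for IPC expression too.

Show the reviewer both results alongside the images, and write "required in Gad1-Gal4-expressing neurons", since both drivers overlap only partly with GABA staining.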